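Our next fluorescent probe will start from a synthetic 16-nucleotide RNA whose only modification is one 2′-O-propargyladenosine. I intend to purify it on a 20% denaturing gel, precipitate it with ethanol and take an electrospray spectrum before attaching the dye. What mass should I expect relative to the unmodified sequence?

Whenever a modified molecule is worked up before analysis, I ask whether the modification has primed it for further chemistry. Very electron-rich aromatic rings, for example, can lose bromine during acid deprotection, probably because the acid reverses its attachment.

Propargylated RNA has a case like that. With the group on adenine's N3, gel purification turns a +38 Da product into a +28 Da one, probably by ring opening and deformylation. But that route needs an alkylated ring nitrogen to make the neighbouring carbon attractive to water. Your propargyl is a stable ether on the ribose, and the adenine is untouched.

Expect the unmodified mass plus 38.02 Da. Purify and measure as planned, then go on to the dye.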